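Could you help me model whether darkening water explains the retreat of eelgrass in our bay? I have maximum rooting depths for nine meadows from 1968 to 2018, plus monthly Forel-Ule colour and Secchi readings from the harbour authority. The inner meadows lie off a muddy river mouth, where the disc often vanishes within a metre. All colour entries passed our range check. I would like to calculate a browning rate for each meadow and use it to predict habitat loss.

Ordinarily you would fit fifty-year colour slopes and feed them into the model, but those slopes could reflect equipment. The scale combines Forel classes 1-11 with Ule classes 12-21. Early crews may have carried only the first set without saying so, scoring brown water as a valid-looking 11. That would create the strongest false browning at your muddiest meadows.

Before modelling, do the following.

1. Pool stations that shared equipment and select Secchi depths of about 2 m or less, adjusting this to where full-scale years commonly reach 12.
2. Count each year's readings of 12 or more. Compare that with its number of turbid samples multiplied by the share of comparable samples reaching 12 in full-scale years.
3. Treat years with almost none, where many are expected, as probably capped.
4. Drop those periods whole, and calculate browning and eelgrass retreat over the same years, starting when high classes appear consistently.

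The size of this bias is not established, so report the slopes before and after exclusion. If too few years survive, use Secchi depth as your predictor.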